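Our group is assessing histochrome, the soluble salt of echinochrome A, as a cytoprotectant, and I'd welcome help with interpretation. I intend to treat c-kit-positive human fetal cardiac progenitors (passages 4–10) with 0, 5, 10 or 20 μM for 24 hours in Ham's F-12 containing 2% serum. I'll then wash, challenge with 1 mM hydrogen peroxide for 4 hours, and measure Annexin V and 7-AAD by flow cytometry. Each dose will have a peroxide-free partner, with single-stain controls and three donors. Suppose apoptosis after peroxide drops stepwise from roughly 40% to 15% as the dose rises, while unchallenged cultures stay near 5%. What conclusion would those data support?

Annexin V and 7-AAD staining works most simply on suspended, unpigmented cells. It relies on membranes surviving collection and on the treatment leaving fluorescence readable. These progenitors are adherent, so they need gentle detachment, with floating cells included. Unchallenged values near 5% at every dose indicate that neither harvesting nor histochrome causes much damage.

Echinochrome A is a coloured antioxidant, so carryover could in principle absorb fluorescence or consume peroxide in the medium. However, the cells are washed, and even the full 20 μM is only one-fiftieth of the peroxide concentration. Residual compound is unlikely to remove a meaningful share of the challenge. Optical interference would have to push most of the brightly stained cells below the gate, which is implausible for traces of pigment, and the peroxide-free partners would reveal added fluorescence. Compound retained in cells that scavenges radicals or binds iron would count as real protection.

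Pretreatment might also alter progenitor identity. To explain the result, a large share of the cells would have to become a different, resistant type within 24 hours. Differentiation generally takes days to weeks, and the low background death argues against selective killing of a sensitive subpopulation. The low serum is common to all doses. An induced stress response is much more plausible and would itself be a form of cytoprotection. Marker staining would be needed only for a separate claim that progenitor character is preserved.

The data would therefore support the conclusion that histochrome pretreatment protects these cultured cardiac progenitors against acute peroxide-induced apoptosis in a dose-dependent manner, without evident toxicity up to 20 μM. Death above baseline falls from about 35 to 10 percentage points, a reduction of roughly 70%. The mechanism, long-term survival and benefit after transplantation would remain open.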